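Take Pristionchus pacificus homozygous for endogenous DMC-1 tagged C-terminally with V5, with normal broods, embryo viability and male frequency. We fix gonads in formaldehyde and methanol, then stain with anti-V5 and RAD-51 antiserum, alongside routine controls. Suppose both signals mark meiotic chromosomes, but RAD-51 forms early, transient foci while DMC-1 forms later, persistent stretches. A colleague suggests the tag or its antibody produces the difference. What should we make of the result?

We would read this as two recombinases behaving differently, with RAD-51 appearing briefly and early, and DMC-1 loading later and staying longer. For the reagents to explain it, either anti-V5 would have to bind something else on meiotic chromosomes, or the tag would have to trap DMC-1 there. Cross-reaction would be obvious in untagged worms, a routine control. A tag that seriously disturbed loading or removal should impair recombination and segregation, giving dead embryos or extra males. Yet every copy of DMC-1 is tagged, expressed from its own locus, and these measures are normal. We therefore accept the different distributions as real, pointing to distinct roles in meiotic recombination.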